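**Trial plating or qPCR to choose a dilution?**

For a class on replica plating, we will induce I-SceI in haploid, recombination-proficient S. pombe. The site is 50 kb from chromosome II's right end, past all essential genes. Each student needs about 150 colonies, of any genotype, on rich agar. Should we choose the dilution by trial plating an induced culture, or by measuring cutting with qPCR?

**Best answer**

This resembles assays in which death stands in for enzyme activity. Those underestimate activity whenever cells can be hit and still recover. At your site, nearly all can: the tip is lost, and degradation proceeds about 19 kb inward to a repeat that recombines to obtain a new end. Anyone measuring cutting would need an internal site or a distal marker.

That error, however, requires an inference from colonies to cuts, and you are making none. You want colonies of any genotype, so a healed cell serves as well as an uncut one.

Use trial plating. Induce exactly as you will for the class, spread tenfold dilutions on the same agar, and count the colonies. Scale the volume to give 150 per plate.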